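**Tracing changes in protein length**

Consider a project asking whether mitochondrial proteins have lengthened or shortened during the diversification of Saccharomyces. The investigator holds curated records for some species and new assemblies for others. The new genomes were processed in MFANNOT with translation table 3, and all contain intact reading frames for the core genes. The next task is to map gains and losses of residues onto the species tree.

A quick reconstruction could report N-terminal gains in the newly sequenced lineages that never occurred. Given table 3, MFANNOT treats AUA as a possible initiator, and AT-rich flanks supply many such codons. Variation in noncoding DNA then masquerades as protein evolution, with every reading frame still intact.

The essential remedy is to settle boundaries and translation separately. First, annotate the assemblies with `-g 4`, which uses the same stop codons. Next, splice the exons at those coordinates and translate them with table 3, the code Saccharomyces actually uses. The proteins exported by the table 4 run must be replaced, since they misassign CUN and AUA. Apply the same standard for starts to the older records.

Before measuring lengths, align the proteins with curated homologs and confirm AUG starts, accepting alternatives only on direct evidence. Examine introns, truncations and readthroughs as well, because these alter length under either table. The typical size of the false extensions is poorly measured, but subtracting the start positions of the two runs reveals it for each gene. Only the reviewed lengths belong on the tree.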